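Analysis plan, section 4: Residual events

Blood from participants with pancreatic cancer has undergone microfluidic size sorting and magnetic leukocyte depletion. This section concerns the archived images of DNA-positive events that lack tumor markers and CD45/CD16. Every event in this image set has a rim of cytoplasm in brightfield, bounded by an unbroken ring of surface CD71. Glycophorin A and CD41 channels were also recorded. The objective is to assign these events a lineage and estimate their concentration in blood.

Standard practice assigns lineage by antibodies alone, which misses bare nuclei, potentially the largest background class after this enrichment. Those require concanavalin A scoring because they lack cytoplasm and surface antigens. Every event here has both, so we will use antibodies alone. Glycophorin A-positive cells without continuous CD41 will be counted as erythroblasts. Glycophorin A-negative cells with continuous CD41 and matching morphology will be counted as megakaryocytes. Others will remain unclassified. Counts will be divided by input blood volume and will describe this image set only.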